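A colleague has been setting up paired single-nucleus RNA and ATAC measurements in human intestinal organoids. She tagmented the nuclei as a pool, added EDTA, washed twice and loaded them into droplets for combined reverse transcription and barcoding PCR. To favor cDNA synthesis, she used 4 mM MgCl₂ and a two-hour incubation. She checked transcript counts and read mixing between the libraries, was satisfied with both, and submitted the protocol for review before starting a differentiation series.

The protocol is not ready, because her checks cannot reveal genomic background. She needs the ATAC fraction of reads in peaks (FRiP), which tends to fall with both higher magnesium and longer reverse transcription. EDTA and washing seem to leave enough Tn5 to cut DNA from lysed nuclei, along with adapters capable of priming it.

The main revision is to retain 4 mM MgCl₂ while adding decoy DNA and an adapter blocker to the master mix. Each droplet should receive 1 µM of a duplex her primers cannot amplify and 0.5 µM of a 3′-blocked oligonucleotide that pairs with the Tn5 adapter.

Next, she should review the buffer. A workable final composition is 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, a further 3.5 mM dCTP and 1 µM template-switching oligonucleotide, alongside primers, enzymes and RNase inhibitor. Altering nucleotides alters free magnesium and requires a fresh titration. She should reset reverse transcription to 42°C for 90 minutes and keep gap filling ahead of the first denaturation.

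She should then distribute one organoid preparation among five reactions: 2 mM magnesium, unsupplemented 4 mM, and 4 mM containing decoy, blocker or the pair. With depth matched, the revision passes if FRiP approaches the 2 mM reference and UMIs per nucleus hold at the 4 mM level.

Finally, she should continue counting and filtering cross-modality reads by the constant sequence downstream of the barcode. About half a percent is realistic, and splice junctions should appear in less than 0.1% of ATAC fragments.

The explanation is mostly inference, and the rescue has not been established in organoids. She should not assume that the additives are synergistic, and should tune them to her Tn5 load and primers while watching for inhibited barcoding.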